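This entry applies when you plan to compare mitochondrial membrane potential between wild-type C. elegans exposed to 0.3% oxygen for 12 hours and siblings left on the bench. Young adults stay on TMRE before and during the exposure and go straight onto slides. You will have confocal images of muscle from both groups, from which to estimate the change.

1. Count stained puncta blind, separately from intensity. Severe hypoxia produces them, and nearly all in muscle coincide with mitochondrial protein aggregates.
2. If they are common in either group, compare intensities with and without them at identical settings. Whether they report potential is unknown, so neither version is automatically right.
3. If the conclusion changes, give hypoxic worms FCCP and confirm that ordinary mitochondria dim. Persisting puncta support exclusion, whereas vanishing ones may be real signal.
4. Try exclusion only with persistence. Otherwise report both analyses, calling potential unresolved if they disagree.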